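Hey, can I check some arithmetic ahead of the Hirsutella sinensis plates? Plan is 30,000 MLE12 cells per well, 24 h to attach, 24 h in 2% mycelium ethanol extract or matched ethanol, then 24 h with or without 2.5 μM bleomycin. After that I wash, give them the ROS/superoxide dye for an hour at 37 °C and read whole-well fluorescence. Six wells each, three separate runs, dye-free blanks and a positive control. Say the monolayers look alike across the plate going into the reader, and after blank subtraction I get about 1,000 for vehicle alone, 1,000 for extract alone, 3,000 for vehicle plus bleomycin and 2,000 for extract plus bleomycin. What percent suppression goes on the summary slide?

Whole-well fluorescence depends on how many cells are there as well as how much ROS each makes, so an extract that killed cells could look like an antioxidant. To explain your drop from 3,000 to 2,000, though, it would have to remove roughly a third of the cells. That much loss should be visible, and your monolayers look alike after washing, including in the combined treatment. Extract alone also reads the same as vehicle, where general toxicity on that scale should have shifted the baseline. Cell loss isn't a credible explanation for these numbers.

For the arithmetic, bleomycin adds 3,000 − 1,000 = 2,000 units with vehicle, and 2,000 − 1,000 = 1,000 units with extract. Suppression of the induced signal is therefore (2,000 − 1,000) / 2,000, or 50%. You would get 33% by comparing the two bleomycin readings directly, but that includes the basal fluorescence, which the extract hasn't changed.

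Calculate the percentage separately for each run from its six-well means, then show the mean and spread across the three runs, with n = 3. Plot all four groups so people can see the rise going from threefold to twofold. The slide can read, "H. sinensis extract suppressed the bleomycin-induced increase in ROS signal by 50%."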